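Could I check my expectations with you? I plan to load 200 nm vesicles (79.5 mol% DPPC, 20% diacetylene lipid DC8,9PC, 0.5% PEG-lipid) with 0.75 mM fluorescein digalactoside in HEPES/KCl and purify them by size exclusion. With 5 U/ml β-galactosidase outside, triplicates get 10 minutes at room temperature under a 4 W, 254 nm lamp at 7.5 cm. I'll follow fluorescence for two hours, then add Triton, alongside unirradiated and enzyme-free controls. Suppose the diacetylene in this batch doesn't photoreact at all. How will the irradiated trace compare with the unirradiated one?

Release in this system depends on the diacetylene absorbing 254 nm light and crosslinking, which leaves packing defects in the bilayer. The substrate is nearly nonfluorescent until it escapes and meets the enzyme. Without that reaction, you have a mostly DPPC membrane well below its melting transition, which should hold such a large, polar molecule well.

Could the ultraviolet light make it leak anyway? That would need substantial lipid oxidation or heating. DPPC is saturated and barely absorbs at 254 nm, and we're assuming the only strongly unsaturated lipid is unreactive. Ten minutes under that lamp gives very roughly 0.5 J/cm², which would hardly warm the sample, let alone bring it near DPPC's 41 °C transition. So I don't see a route to appreciable leakage.

The irradiated trace should essentially overlie the unirradiated one. Both will stay low for two hours, perhaps creeping up from slow background leakage. After Triton, both should climb steeply as the enzyme reaches the freed substrate, while the enzyme-free controls stay near baseline.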